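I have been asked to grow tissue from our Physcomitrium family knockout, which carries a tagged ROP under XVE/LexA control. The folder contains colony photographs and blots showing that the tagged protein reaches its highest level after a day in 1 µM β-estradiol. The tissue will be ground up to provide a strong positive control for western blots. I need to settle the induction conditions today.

Do I need a dose series? I would if I were ranking developmental processes by their need for ROP, because rescue can pass through several states below 1 nM and tenfold steps could skip them. But this tissue is becoming a blot control, so all I need is plenty of protein, and the dose that provides it is already known for this line. I will immerse the tissue in 1 µM β-estradiol for 24 hours as usual, keep a solvent-only sample alongside, and confirm the band before freezing aliquots.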